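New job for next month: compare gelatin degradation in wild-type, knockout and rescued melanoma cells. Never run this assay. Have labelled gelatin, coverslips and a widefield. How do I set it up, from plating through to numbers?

Plate all three lines on thin, crosslinked fluorescent gelatin, fix them together and measure the dark holes beneath cells and away from them separately. Run a wild-type pilot first, fixing at 4, 8, 16 and 24 hours, because melanoma lines vary widely. Choose a time that gives distinct holes before they merge.

Treat clean coverslips with 50 µg/ml poly-L-lysine for 20 minutes, wash in PBS, then apply 0.5% glutaraldehyde for 15 minutes and wash well. Invert each for 10 minutes onto a drop of 0.2% gelatin warmed to 37 °C, using about one part labelled to eight parts unlabelled. Wash, quench with fresh 5 mg/ml sodium borohydride for 3 to 15 minutes, and wash until the bubbling stops. Sterilise in 70% ethanol, rinse and equilibrate in complete medium for an hour. Keep them dark and wet, and check one for evenness before committing cells.

Seed about 20,000 to 30,000 cells per well of a 24-well plate, aiming for separated cells at the same density in every line, with duplicate coverslips. Include a cell-free coverslip and wild-type cells with 10 to 25 µM GM6001, with matched DMSO in the others. Confirm knockout and rescue by western, and make sure any fluorescent tag doesn't overlap the gelatin channel. If attachment rates differ, plate overnight in GM6001 and wash it out to synchronise the start.

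Fix in 4% paraformaldehyde for 15 minutes, permeabilise in 0.1% Triton for 5 minutes, and stain with phalloidin and DAPI. Adding cortactin or Tks5 helps identify invadopodia. At 40x or 60x, take 15 to 20 fields per coverslip with constant exposures, choosing them without viewing the gelatin.

In Fiji or CellProfiler, correct uneven illumination, outline the cells and apply one threshold for holes across each experiment. Report degraded area beneath cells relative to cell area, plus the percentage of degrading cells. If spots outside the outlines exceed those on the cell-free coverslip, also report their number per cell-free area. Proteases released in vesicles can degrade gelatin at a distance, and a knockout may change this by a different amount, which pooling would blur. Distant spots can also be footprints, so if they differ between lines, compare live cell speeds on the same gelatin and test conditioned medium for protease before crediting secretion. If cells leave obvious trails, add total degraded area per nucleus. Aim for 50 to 100 cells per line in each of three independent experiments, and run statistics on the experiment means.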